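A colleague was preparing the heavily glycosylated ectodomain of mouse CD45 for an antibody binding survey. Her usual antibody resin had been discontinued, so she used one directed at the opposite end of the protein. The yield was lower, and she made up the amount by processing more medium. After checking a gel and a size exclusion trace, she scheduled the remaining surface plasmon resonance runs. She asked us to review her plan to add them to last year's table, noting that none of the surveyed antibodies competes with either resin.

Her checks address purity and aggregation, but they do not show that the lots bind alike. The drop in yield deserves the most attention, because it may mean that the new resin accepts only some glycoforms. Processing more medium simply collects more of that subset. Lack of competition offers little reassurance, since molecules chosen at one site can carry different glycans at many others. Last year's lot could also be a skewed sample.

We recommend that she divide one batch of medium among the new resin, any remaining old resin, and a less selective route, such as tag capture if available. All portions should receive the same size exclusion step. She should then capture equal amounts on the sensor and test antibodies covering every major region, comparing binding levels and dissociation separately. She should not scale the responses to a supposedly unaffected antibody. Where binding differs, glycans should be compared site by site, because an overall profile can conceal local changes.

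This concern comes from HIV-1 Env, and its size for CD45 is uncertain. She can merge the tables if the old and new preparations agree. Otherwise, she should rerun the survey on one preparation that retains the needed epitopes.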